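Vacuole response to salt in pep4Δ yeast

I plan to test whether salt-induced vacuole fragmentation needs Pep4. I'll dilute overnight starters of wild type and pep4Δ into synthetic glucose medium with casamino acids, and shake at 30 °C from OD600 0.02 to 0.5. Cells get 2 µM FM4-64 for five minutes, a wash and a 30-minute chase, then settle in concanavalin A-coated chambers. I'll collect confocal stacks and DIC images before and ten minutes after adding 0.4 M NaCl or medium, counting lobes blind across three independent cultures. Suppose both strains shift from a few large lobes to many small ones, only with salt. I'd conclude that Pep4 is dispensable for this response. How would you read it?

The first thing to weigh is whether the two strains start with comparable vacuoles. Without Pep4, autophagic bodies formed in a saturated starter persist in the lumen, where they could hinder fission or confuse lobe counts. But growth from OD600 0.02 to 0.5 is a 25-fold expansion, or between four and five doublings. The original cells make up only about 4% of the final population, and inherited material is similarly diluted. With glucose and amino acids still plentiful, we expect little new autophagy, and DIC should reveal any crowded vacuoles.

Next we set dye delivery against the chase. FM4-64 reaches the vacuole membrane in roughly 20–45 minutes at this temperature, and we have 30 minutes plus settling time. A few endosomes might remain labelled, but they would also appear in the starting images and the medium control, so they would not explain a salt-specific shift. Seeing a few large lobes beforehand shows that labelling is adequate in both strains.

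Then we compare the stimulus with the response time. Adding 0.4 M NaCl raises osmolarity by roughly 0.75 osmol/L. Fragmentation takes about five to ten minutes, while recovery through glycerol accumulation takes tens of minutes, so our images fall in a sensible window. Simple shrinkage could crumple a vacuole, but confocal stacks should distinguish a dented large lobe from many small ones.

Could leftover protease activity hide a requirement? It can linger for generations after PEP4 is first lost, but an established deletion strain grown through a colony and a starter should be well beyond that. A single time point could miss a modest delay, although the claim is only that the response can occur without Pep4.

None of these risks looks large enough to change the experiment, so I would go ahead as planned. Given that result, I would be fairly confident that Pep4 is dispensable for salt-induced fragmentation under these conditions.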